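How far can a rule of thumb travel? In two-photon imaging, tripling laser power makes many dyes fade at least 27 times faster. Fixed DAPI, a DNA stain, seems to suffer ninefold at most near 590 nm, and nobody knows why.

Similarly, speeds learned from all-DNA strand exchange are roughly tenfold or more too high when DNA must be peeled from the synthetic analogue PNA, probably partly because it grips harder. Both forecasts lean toward the cases behind them.

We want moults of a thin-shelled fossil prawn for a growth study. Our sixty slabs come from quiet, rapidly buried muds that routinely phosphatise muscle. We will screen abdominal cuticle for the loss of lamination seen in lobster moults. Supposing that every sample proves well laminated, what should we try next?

This screen also crosses between unlike classes, and so expects the second to behave like the first.

| Source | New case | Imported expectation |
|---|---|---|
| Other dyes | DAPI | Steep fading |
| DNA | PNA | Fast exchange |
| Thick lobster shell | Thin prawn shell | Moults lose laminae |

We could thus discard the very moults we want. Although few have been examined, prawn moults can retain fine inner laminae just as carcasses do, possibly through lesser resorption. Lamination does not justify even "probable carcass".

Turn to whole bodies, and set aside those showing muscle in visible or 365 nm light. Check the remainder at several spots against emission spectra of local muscle and cuticle. Accept well-exposed specimens without muscle as moults, preferring those missing the carapace with sternum, limbs and abdomen still connected.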